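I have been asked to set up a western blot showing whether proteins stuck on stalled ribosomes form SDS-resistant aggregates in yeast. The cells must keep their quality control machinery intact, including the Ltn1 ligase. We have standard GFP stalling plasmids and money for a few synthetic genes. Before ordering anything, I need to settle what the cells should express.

Removing lysines will let my chain evade Ltn1 and gain Rqc2's alanine-threonine (CAT) tails, but that won't guarantee visible aggregates. Lysine-free GFP accumulates poorly and, stalled at rare arginine codons, shows none in plain extracts. I need a carrier that stays abundant without lysines. I'll use HA-tagged Protein A ZZ, change every lysine to arginine, and stall it on a hammerhead ribozyme-cleaved mRNA, which gives conspicuous aggregates. First I'll check that stop-codon versions with and without lysines give similar bands. Each element's contribution is unproven, so I'll keep carrier and ribozyme together.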